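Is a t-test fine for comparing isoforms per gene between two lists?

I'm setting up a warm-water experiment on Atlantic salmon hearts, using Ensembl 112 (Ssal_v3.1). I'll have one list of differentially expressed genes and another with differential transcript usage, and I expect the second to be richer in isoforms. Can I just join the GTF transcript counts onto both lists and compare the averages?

Look at the whole annotation before joining anything. In that release, transcript counts stop at ten, so a ten should be read as "ten or more". A t-test would take it literally.

1. Extract the gene and transcript IDs from the complete, unfiltered GTF, remove duplicate pairs, count transcripts per gene, and tabulate the counts. This is the most important step, since a short gene list can hide an abrupt ending.

2. Check the pipeline documentation for a limit, or look up the genes at ten in RefSeq. A technical cap is one possible explanation, though thin evidence or strict filtering could also do it. The GTF won't tell you how many isoforms are missing, so you can't use it to repair the averages.

3. Give each list a background of genes that passed the same filters and could have been significant. A gene needs at least two isoforms to be tested for transcript usage, but only one for differential expression. Eligibility alone could produce the difference you expect.

4. Compare each list with the rest of its background. I'd try a permutation Wilcoxon test stratified by expression first. Bin genes by expression, rank their counts with all the tens tied at the top, and shuffle list membership within bins many times. Then see how often the shuffled rank sum is at least as extreme as yours.

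5. Run it again with the tens removed from every group, backgrounds included. This shows whether your answer depends on them. It isn't a demonstrated fix for bias, and the lower means apply only to genes with nine or fewer transcripts. Leave those genes in the expression and usage analyses themselves.

For the main figure, show the full distributions, mark the last bin "10 or more", and report what fraction of each list and background lands there.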